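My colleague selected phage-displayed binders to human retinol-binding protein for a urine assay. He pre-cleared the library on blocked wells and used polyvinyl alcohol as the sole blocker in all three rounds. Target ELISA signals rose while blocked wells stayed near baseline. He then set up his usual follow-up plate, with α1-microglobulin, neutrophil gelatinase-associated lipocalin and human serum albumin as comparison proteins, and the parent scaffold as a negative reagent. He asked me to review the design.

Clones emerge from panning because they survive pre-clearing, remain on the target well through washing, and amplify. Pre-clearing can be incomplete, so when a blocker contains a structural relative of the target, clones that recognise both may persist. Retinol-binding protein is a lipocalin. Cow's milk would have introduced another lipocalin, β-lactoglobulin, and serum would have brought its own retinol-binding protein. Either would have deserved first place on the plate.

He used only polyvinyl alcohol, which contains no protein. The relatives that matter are therefore those in the intended samples, and he has already chosen two lipocalins found in urine. I approved the design, to be run as follows.

1. Keep the target and blocker-only ELISA readings from every round with the record of the blocker. They show enrichment without appreciable binding to the blocked surface.
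2. Titrate each purified clone against the target and both urinary lipocalins. For affinities around micromolar, begin with twofold steps from about 0.08 to 10 µM, and extend downward if the responses saturate.
3. Test albumin at the highest concentration as the unrelated control. A spare position can go to an unrelated protein with a charge similar to the target's.
4. Put the parent scaffold through the same panel to establish whether selection produced the binding.
5. Report Kd(homologue)/Kd(target) for each clone and each lipocalin, with the same partner immobilised and the same fitting model. Mark any Kd above the tested range as approximate. Call the affinities apparent if oligomeric binders are measured on densely coated surfaces.

A ratio near one would mean that a clone cannot distinguish the two proteins. Lipocalin binding with albumin and the parent negative would suggest a shared epitope, whereas albumin binding would suggest stickiness. Clones with large ratios and clean controls can move on to urine samples. Nothing in this selection calls for adding a milk protein.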